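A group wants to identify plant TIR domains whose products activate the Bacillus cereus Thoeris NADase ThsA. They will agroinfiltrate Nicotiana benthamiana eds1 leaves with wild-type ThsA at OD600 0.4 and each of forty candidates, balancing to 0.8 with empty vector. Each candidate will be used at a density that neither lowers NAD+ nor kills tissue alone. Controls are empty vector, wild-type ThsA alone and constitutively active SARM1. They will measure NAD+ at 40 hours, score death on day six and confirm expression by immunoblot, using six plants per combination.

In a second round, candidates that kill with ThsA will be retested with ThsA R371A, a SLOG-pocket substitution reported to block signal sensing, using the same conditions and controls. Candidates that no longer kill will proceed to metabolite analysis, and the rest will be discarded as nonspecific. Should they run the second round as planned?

Death with a candidate plus ThsA is informative because neither partner kills alone. The first round establishes both halves of that argument: each candidate is used at a harmless density, and wild-type ThsA has its own control. The eds1 background removes the usual route from plant TIR signalling to immune death, total bacterial density is constant, and NAD+ is measured well before death is scored. I would trust those hits as worth retesting.

The second round needs the same argument for a different protein. Yet keeping the same controls means that the ThsA tested alone is still the wild type. What does R371A do in a leaf by itself? A defect in signal sensing says nothing certain about its resting NADase activity. The SLOG domain regulates the enzyme through changes in conformation and assembly, so a substitution in its pocket could disturb the resting state as well as binding. Even a modest rise in basal activity might drain NAD+ over six days of strong expression.

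If that happened, every candidate would appear to kill with R371A, including those making exactly the signal the group wants. Empty vector and wild-type ThsA would leave healthy tissue, SARM1 would kill, and the blots could show good expression. The rule would then discard all the real activators as nonspecific. Universal death might raise suspicion, but with only two or three hits it would be easy to believe. The opposite error, in which killing disappears because the mutant protein fails to accumulate, worries me less because the immunoblots would reveal it.

I cannot say that R371A is likely to be active alone, but nothing here excludes it, and finding out costs one more infiltration patch per plant. They should test R371A alone during the first round, at OD600 0.4 balanced with empty vector, using the same readouts. The second round should go ahead only if it is expressed and leaves NAD+ and tissue intact. Otherwise they need a different sensing mutant before discarding anything.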